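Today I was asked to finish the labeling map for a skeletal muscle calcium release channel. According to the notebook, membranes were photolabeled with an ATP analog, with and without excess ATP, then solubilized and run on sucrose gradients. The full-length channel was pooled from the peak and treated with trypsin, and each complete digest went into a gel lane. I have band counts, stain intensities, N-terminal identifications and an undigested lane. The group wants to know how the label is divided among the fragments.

Seeing trypsin and a gradient in one protocol makes me check their order. When a complex is cut before being separated in detergent, a labeled domain can come loose and stay near the top while the remainder sediments almost normally. Reading only the peak would then overstate the retained pieces.

Here the channel went through the gradient uncut, and everything produced by trypsin went onto the gel. Even a domain that detached in the tube was loaded with the rest. I have no reason to search the upper fractions for tryptic fragments, and I can use the lanes I have.

For each identified fragment, I will subtract the counts with excess ATP from those without it, allowing for any difference in loading, and divide by the sum over all channel fragments. I will make the routine recovery check against the undigested lane, then map labeled and unlabeled pieces with precursors grouped alongside their products. I will report these as shares of incorporated label, since crosslinking efficiency prevents me from reading them as affinities or numbers of sites.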